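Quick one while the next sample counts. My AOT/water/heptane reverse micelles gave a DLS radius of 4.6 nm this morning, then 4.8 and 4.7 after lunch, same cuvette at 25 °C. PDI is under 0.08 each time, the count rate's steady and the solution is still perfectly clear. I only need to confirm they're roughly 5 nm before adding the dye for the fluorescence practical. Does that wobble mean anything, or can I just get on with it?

You can get on with it. Your readings average 4.7 nm with a spread of ±0.1 nm, or about 2%, which is normal repeatability for DLS on droplets this small. There is no consistent trend, and the low PDI, steady count rate and clear solution all point to a stable sample. Record the hydrodynamic radius as 4.7 ± 0.1 nm, which comfortably counts as roughly 5 nm.

If the dye is in an aqueous stock, keep the added volume small, because droplet size follows the water-to-AOT molar ratio. At 0.1 M AOT, each 1.8 µL of water per mL raises that ratio by one and the radius by roughly 0.15 to 0.2 nm, so a microlitre or two per mL is fine. Mix until clear, keep the cuvette capped so the heptane doesn't evaporate, and save a little undyed solution as your fluorescence blank.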